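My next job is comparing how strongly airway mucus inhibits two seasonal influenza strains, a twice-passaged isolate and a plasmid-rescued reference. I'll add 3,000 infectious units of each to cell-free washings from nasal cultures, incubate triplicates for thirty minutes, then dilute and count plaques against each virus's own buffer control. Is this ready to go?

Two preparations with separate histories, tested at one nominal dose, give me pause, because unmeasured contents can produce a difference that I'd pin on the strains. On an insert of 300,000 cells, this dose would be a multiplicity of 0.01. There an isolate can grow worse than a rescued virus that it matches at 0.001, probably because defective particles interfere. For growth curves I'd want a series starting at 0.001.

But such interference needs living cells, where genomes compete for replication and interferon can be induced. My incubation contains none. Cells come in only at the plaque count, at dilutions where coinfection is negligible, and each virus is scored against itself. That leaves this artifact nowhere to act. I'll keep the single dose, run the triplicates as written and report the fraction of infectivity remaining.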